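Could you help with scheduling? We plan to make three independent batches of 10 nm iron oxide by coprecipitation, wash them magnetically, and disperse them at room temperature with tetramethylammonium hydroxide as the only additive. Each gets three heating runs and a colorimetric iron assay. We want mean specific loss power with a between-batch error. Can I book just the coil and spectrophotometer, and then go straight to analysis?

The usual trap is treating repeat runs as independent samples, but you have three separate syntheses.

I also considered your denominator, since an assay that responds to every form of a substance can exaggerate the form that matters. It resembles counting all of a cell culture's acidification as glycolysis, when some probably comes from measurement bias or another source. For your assay to mislead, a good deal of iron would have to sit outside the magnetic particles. Warm citric acid brings that about by etching them into complexes and minute fragments, and then the mass has to come from magnetometry.

Your washed particles go into an alkaline, citrate-free medium, so that etching has nothing to drive it. Book the two instruments as planned. Divide the iron mass by about 0.70 to get oxide, normalize each run's power to it, and average within batches. Then report the mean and standard deviation of the three batch values.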